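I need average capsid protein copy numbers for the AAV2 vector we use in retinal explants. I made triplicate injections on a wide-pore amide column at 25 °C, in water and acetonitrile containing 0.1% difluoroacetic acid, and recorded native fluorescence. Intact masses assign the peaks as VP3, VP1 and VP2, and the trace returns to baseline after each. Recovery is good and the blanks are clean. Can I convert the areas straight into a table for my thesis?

A fluorescence area represents one protein only when that protein is separated from its neighbors, because the detector cannot tell whose tryptophans are emitting. For AAV2 on amide-HILIC, this becomes a problem around 60 °C, where weaker retention lets VP1 signal be counted as VP2. Your column was at 25 °C and the peaks are baseline resolved, so go ahead with the areas you have.

1. Integrate all three injections using the same baseline rules.
2. Count the tryptophans, W, in each protein encoded by your construct.
3. Divide each area, A, by its W, since proteins with more tryptophans give more signal per molecule.
4. Compute copies of protein i as 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ), with the sum covering all three proteins.
5. Tabulate the mean and standard deviation, and give the column conditions in the legend.

Describe the values as estimated population averages, because the tryptophan correction is approximate. Note also that the standard deviation reflects injection precision for this preparation. You do not need further runs to make the table.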